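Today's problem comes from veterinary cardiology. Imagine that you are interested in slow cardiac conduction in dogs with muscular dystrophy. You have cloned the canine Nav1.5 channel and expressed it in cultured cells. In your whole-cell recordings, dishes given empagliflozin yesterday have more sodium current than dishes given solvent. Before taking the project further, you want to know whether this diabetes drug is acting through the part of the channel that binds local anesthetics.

Which residue would you change? Your pharmacology textbook points to the phenylalanine numbered 1760 in humans. But that residue earned its reputation through acute block, and you are asking what happens over a day. Even mexiletine, a classic blocker, still boosts current in F1760A. The mutation that removes the slow boost, for both mexiletine and empagliflozin, is Y1767A. With empagliflozin, F1760A alone may leave you with an ambiguous partial response.

Why might that be? A channel traveling to the surface is plausibly closed or inactivated. The tyrosine can then turn toward the fenestration between domains I and IV, offering a different contact. A small drug may touch it and miss the phenylalanine, while a larger one may reach both.

So align the dog and human proteins, find the equivalent of Y1767, and change it to alanine first. Add the phenylalanine mutant if you can afford it.

Next, give half of each transfection drug and half solvent for 24 hours, always including wild type. Remember that serum binds empagliflozin, so multiply the total concentration by the unbound fraction to get the real exposure. Wash the drug away. Reduce bath sodium to around 15 millimolar to keep voltage control, hold near minus 140 millivolts, and verify full availability for each construct.

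Now divide treated peak current density by its solvent control. You are looking for a ratio above one in wild type that collapses toward one in the tyrosine mutant. Test that difference as a construct-by-treatment interaction, nesting cells within transfections. The gain may be only a few tens of percent, so size the experiment from a pilot.

Finally, examine trafficking separately with membrane staining and brefeldin A. Keep your conclusion modest, because the evidence is sparse, the structural picture is a model, and the mutation might disturb folding or gating. Your own recordings must establish whether the dog channel behaves this way.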